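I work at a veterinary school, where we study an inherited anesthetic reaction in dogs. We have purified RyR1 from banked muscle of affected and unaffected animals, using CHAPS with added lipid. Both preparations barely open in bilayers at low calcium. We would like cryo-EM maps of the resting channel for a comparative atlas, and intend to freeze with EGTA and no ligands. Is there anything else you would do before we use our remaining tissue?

Yes, record both preparations with 2 mM ATP at 40 nM free calcium. Resting recordings make normal and sensitized channels look alike, whereas gentle stimulation can separate them. If the affected dogs' channels open much more, their particles may be mostly open even without ligands. CHAPS with lipid can favor opening enough to tip a weakened closed state while leaving the normal receptor shut.

Freeze both samples with the same detergent, buffer and grid support, and process them alike. Classify a pilot, judging states by the inner helices and gate radius. Interpret the affected sample's open fraction only against the unaffected control, and check that the order agrees with your stimulated recordings. A closed control does not show that the buffer is neutral.

If the closed class is scarce, try calcium-free calmodulin in both samples. Label each atlas entry by pore state and preparation, and do not present its abundance as the open probability in a resting dog.

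This expectation rests on limited evidence, so use your controls to establish the bias for the canine protein.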